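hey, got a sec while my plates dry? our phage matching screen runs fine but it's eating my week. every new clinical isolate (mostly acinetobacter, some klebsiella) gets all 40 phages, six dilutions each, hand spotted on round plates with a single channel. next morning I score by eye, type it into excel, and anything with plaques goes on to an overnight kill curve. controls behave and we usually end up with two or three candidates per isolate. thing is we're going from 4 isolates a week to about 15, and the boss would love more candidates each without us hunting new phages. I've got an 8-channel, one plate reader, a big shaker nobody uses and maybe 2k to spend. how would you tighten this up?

I'd screen first and only titrate the hits, using the 8-channel throughout.

1. Array the phages in a 96-well master plate at about 10^8 and 10^6 PFU/ml. Keep sealed working copies in the fridge.
2. Spot 2 to 3 µl onto well-dried rectangular plates. That's 80 spots on one plate per isolate, down from 240. Separate panels by genus to save more.
3. Give anything that clears, even faintly, the full dilution series to check for plaques.
4. Photograph plates on a fixed stand and score 0 to 3 in a matching Excel grid that lists the hits for you.
5. Batch the kill curves. Three phages in triplicate plus growth controls fits seven isolates per plate with blanks, so allow three nights a week.

For more candidates, put that shaker to work. Phages can replicate in broth on A. baumannii isolates where they give blank spots or only clearing (less certain for Klebsiella). For isolates short of hits, shake those pairs in triplicate at 37 °C with 10^4 PFU/ml for three days, transferring 1:100 daily, then titre filtrates on a host each phage plaques on. Counts well above phage-only and bacteria-only controls mean replication. Positives still need a kill curve, since they may not suppress growth.

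You can also adapt the phages you have. Start with those that plaque poorly, picking plaques and regrowing them on the new isolate for three to five rounds. For isolates still without hits, try the Appelmans method, passaging a pooled mix on resistant and permissive strains, though it takes weeks and won't always work. Purify and sequence anything new, since it can pick up prophage DNA.

Spend the money on plates, filter tips and a repeat-dispensing electronic multichannel. Before switching, rerun four old isolates to check you recover their known hits.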